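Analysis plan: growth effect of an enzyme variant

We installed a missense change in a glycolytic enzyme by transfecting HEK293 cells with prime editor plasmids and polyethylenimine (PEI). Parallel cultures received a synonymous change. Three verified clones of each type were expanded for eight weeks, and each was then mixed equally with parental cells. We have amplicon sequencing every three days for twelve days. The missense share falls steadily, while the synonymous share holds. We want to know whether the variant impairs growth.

The clones had eight weeks to recover before mixing, so this decline can be read as a fitness difference. A falling edited fraction is misleading in the first passages after PEI transfection. At that stage even a neutral edit can lose ground, probably because the edited cells took up the most reagent and DNA and then die or lag. These clones are long past that stage, and the synonymous controls went through the same handling. We will use the standard competition analysis with no adjustment for delivery.

1. Convert edited read fractions to cell fractions, f, using each clone's genotype.
2. For every mixture, fit a straight line to ln[f/(1 − f)] against time in days. The slope estimates the difference in net growth rate from parental cells.
3. Divide each slope by ln 2 to express it as doublings gained or lost per day.
4. Compare missense and synonymous slopes, treating clones as the replicates, and report the difference with a 95% confidence interval.

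A consistently more negative missense slope will be reported as a growth cost under these culture conditions.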